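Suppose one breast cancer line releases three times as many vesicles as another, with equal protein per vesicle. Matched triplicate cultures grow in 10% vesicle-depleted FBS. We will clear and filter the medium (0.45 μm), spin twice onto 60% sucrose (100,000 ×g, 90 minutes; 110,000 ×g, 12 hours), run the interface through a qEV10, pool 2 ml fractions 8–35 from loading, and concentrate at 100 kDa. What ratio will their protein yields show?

The vesicles start at 3:1, but the protein assay also counts whatever travels with them. Vesicle-depleted FBS keeps most of its soluble protein, so 100 ml of medium contains roughly 300 mg of serum protein against perhaps tens of micrograms of vesicle protein.

Clearing, filtering and handling will lose some vesicles, probably in similar proportions for both lines, which preserves the ratio. Serum protein passes the filter, and although the cushions leave most of it behind, each interface carries some medium along. The 12-hour spin also drives large proteins, and some albumin, towards the interface. Even 0.1% carryover would leave about 300 μg.

The qEV10 could remove this, but your fractions span 14–70 ml. Vesicles emerge at roughly 20–40 ml, and soluble proteins follow within the roughly 70 ml column volume, so your pool recombines much of what the column separated. The 100 kDa filter will not rescue it, because it retains immunoglobulins, α2-macroglobulin, lipoproteins and a good deal of albumin. Both samples therefore gain a similar background. Background merely equal to the lower vesicle yield gives 2:1, while ten times that yield gives about 1.2:1.

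I expect a ratio well below three and probably near 1:1, with the exact value set by serum carryover. To recover the difference, measure particles and protein in individual fractions and pool only the early vesicle peak, roughly fractions 11–18, stopping before bulk protein rises. Process unconditioned medium identically to measure the remaining background.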